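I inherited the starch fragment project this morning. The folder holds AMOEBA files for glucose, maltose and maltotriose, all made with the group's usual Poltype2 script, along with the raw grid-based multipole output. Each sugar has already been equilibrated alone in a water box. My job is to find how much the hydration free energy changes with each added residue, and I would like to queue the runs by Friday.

Each residue adds three hydroxyls, so any error per hydroxyl goes straight into my slope. The script probably multiplies their oxygen quadrupoles by 0.7, as is customary for small alcohols. That weakens hydrogen bonding and would cost me roughly 3 kcal/mol per residue, however long I sample.

First, then, I'll compare the files with the raw output. If I find that factor, I'll divide all affected quadrupole components by 0.7 and re-equilibrate. I won't add scaling to hydrogens.

Next I need three switching-off free energies: vacuum electrostatics, minus aqueous electrostatics, minus aqueous van der Waals. Triplicate runs will give my error bars.

Glucose, weighted 36:64 for α:β, should land within a kcal/mol or so of −25.5. That reference is shaky, so I'll also look for finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg.

My linkages are α1→4, and their torsions can be displaced with full quadrupoles, so they need a separate NMR check. I'll label the files for use below about 0.5 mol/kg, because this choice worsens diffusion in concentrated solutions.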